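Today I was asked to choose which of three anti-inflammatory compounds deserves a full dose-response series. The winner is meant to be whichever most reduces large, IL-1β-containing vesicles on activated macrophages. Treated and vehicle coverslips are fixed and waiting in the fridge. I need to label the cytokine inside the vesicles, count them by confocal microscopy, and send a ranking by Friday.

A stained vesicle count reflects both what the cell made and what stayed on through processing. Despite fixation, 0.01% SDS combined with 0.004% Triton X-100 is enough to dislodge large vesicles. With the customary 0.1% Triton, I could flatten every group, vehicle included, and end up ranking noise.

I will therefore use 0.0015% SDS and 0.0006% Triton in PBS, timing 8 minutes at room temperature for each coverslip. Each gets a single slow PBS wash and meets no further detergent.

Something like half the vesicles may go anyway, so all my numbers will understate the originals. I also cannot assume equal losses, because a compound that loosens attachment could pass for one that blocks production. I will take transmitted-light counts per cell before and after staining, and calculate after divided by before for every group. If differences in retention could explain the ranking, I won't name a winner.

The evidence for these concentrations is slim, so a spare vehicle coverslip goes first to confirm that our antibody gets in.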